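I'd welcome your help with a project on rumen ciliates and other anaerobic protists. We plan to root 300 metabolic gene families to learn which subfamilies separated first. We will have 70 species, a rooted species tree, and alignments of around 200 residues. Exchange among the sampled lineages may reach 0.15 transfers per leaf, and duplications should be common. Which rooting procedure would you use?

The detail I'd pause over is that your histories allow a shortcut between distant branches. A method that minimises total cost can use such shortcuts to patch up a bad hypothesis, and the less they cost, the harder it probably becomes to tell bad from good.

In bacteria and archaea, abundant transfer displaces reconciliation roots toward the leaves, and errors in the gene tree add further displacement. You have both frequent exchange and shortish alignments, so I suspect that you would mistake small, recent offshoots for the oldest subfamilies. It is only a suspicion, since the evidence comes from work on prokaryotes, and uneven rates in your protists could hurt the alternative method.

Start with minimal ancestor deviation (MAD), which roots from branch lengths, and reconcile the resulting trees to estimate transfers per leaf. Provisionally keep MAD above about 0.05. Below that, root by parsimony with loss, duplication and transfer priced at 1, 2 and 5. In prokaryotes this beats 1, 2 and 3 even when transfers are common, though it still trails MAD once they are. To settle the matter for your organisms, simulate families with known roots and your own alignment lengths, transfer frequencies and rate variation. Rebuild the trees, root them both ways, and see which method misses by fewer nodes.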